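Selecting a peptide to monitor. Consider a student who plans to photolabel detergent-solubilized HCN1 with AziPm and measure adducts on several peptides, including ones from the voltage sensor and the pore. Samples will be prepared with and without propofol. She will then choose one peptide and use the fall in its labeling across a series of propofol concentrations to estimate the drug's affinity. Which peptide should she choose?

She should choose one whose labeling propofol reduces. Requiring such protection can lose leads when the goal is to discover sites, since the unprotected S6 adduct in this preparation lies beside a probable propofol pocket. Her adduct, however, is the readout of a displacement assay, and a signal that does not fall cannot serve. She should compare 1 mM propofol with matched vehicle at 10 μM AziPm, exclude the unprotected peptides, and build her curve on a reproducibly protected one. The voltage sensor, where protection works, is the place to start.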